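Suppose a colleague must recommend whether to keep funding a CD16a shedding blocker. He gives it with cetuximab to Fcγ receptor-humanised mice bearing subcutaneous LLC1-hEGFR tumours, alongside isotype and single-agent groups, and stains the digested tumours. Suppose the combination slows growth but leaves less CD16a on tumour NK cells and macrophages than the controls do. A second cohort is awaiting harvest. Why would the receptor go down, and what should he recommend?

Most people would first raise the dose, or drop the blocker, assuming that shedding had continued. Staining cannot establish that. In this model, an active blocker can prevent cetuximab-induced CD16a loss on blood NK cells while the combination lowers tumour CD16a and inhibits growth.

The reason is unresolved. Internalisation or cytokines may contribute, but it could still be shedding, through incomplete blocker occupancy or during digestion.

His most useful step is to stain blood alongside the second cohort's tumours, using a non-competing CD16 clone. He should confirm that cetuximab alone lowers the percentage of CD16a-positive blood NK cells against isotype, then test whether the blocker prevents this. Rescue would show systemic activity, without proving blocked cleavage.

If the funding case depends on tumour values, he should also put blood aliquots through the digestion with and without an ADAM17 inhibitor. Should digestion lower CD16a or erase rescue, processing needs fixing first. Otherwise, tumour occupancy is the next check. He should advise against cancelling on this staining, and base the recommendation on blood rescue and tumour growth.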